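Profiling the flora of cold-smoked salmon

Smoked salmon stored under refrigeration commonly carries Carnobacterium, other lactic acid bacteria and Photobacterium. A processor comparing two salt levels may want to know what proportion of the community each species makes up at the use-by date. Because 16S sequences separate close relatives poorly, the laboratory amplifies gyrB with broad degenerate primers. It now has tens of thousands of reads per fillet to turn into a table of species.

Assign the reads against both gyrB and its paralogue parE, which such primers also amplify in Firmicutes. A species' abundance is its gyrB plus parE reads, divided by the sample's total for both genes, without halving. Counting gyrB alone seems cleaner, but roughly 70–95% of Carnobacterium reads can be parE, whereas Photobacterium, a proteobacterium, yields only gyrB. The filter would therefore shrink Carnobacterium counts severalfold and exaggerate Photobacterium. Summed counts are still semiquantitative, and the shares depend on the PCR, so check your protocol with a mock community.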